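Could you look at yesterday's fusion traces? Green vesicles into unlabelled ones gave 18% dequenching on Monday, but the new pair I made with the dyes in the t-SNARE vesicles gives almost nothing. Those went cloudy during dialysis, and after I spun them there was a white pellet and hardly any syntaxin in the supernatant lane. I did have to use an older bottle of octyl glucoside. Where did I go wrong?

Most likely your t-SNAREs aggregated during reconstitution, leaving vesicles with almost nothing to drive fusion. I don't have the traces here, but the cloudiness, pellet and missing syntaxin are enough to explain a flat one. I'd remake that batch, with these causes in mind:

- The old octyl glucoside is the first suspect. Damp powder gives less detergent than you weighed, and old solutions can degrade. Use a fresh bottle and make the stock that day.
- The detergent may have dipped too low before the protein met the lipid. Its critical micelle concentration is about 20 to 25 mM (roughly 0.7%), so keep the mixture at 1% or more, counting every addition. The dye-containing film must dissolve completely, so add more detergent if there is any haze.
- The t-SNARE aliquot may already have been aggregating, especially if it was refrozen. Spin a fresh one at about 100,000 g for 20 minutes and use the supernatant.

The quickest clue is the pellet. If it is really white and the supernatant is still coloured, the protein came out largely without the lipid. Run it on a gel to confirm that the syntaxin is there. A coloured pellet would instead mean that vesicles came down too, so check for clumping or too hard a spin.

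For the next attempt, make small labelled t-SNARE batches with old and fresh detergent side by side, using the same protein aliquot and Monday's protein:lipid ratio. Mix for 15 to 30 minutes, dilute about threefold while vortexing gently, then dialyse cold. They should be no more than faintly opalescent. Float them and check for syntaxin before running fusion, with Monday's pair as your positive control.

If only the old detergent fails, throw it out. If both fail, try unlabelled lipid with that aliquot to separate a protein problem from a film problem. The dyes themselves rarely precipitate SNAREs, but you can always return to Monday's arrangement, which also keeps your numbers comparable.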